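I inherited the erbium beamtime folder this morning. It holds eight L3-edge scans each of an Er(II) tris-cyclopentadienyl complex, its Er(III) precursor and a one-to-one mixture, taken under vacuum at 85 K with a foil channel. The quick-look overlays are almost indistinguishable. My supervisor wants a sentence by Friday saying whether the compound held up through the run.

What would survival actually look like? This Er(II) is 4f¹¹5d¹, and the 2p core hardly feels a 5d electron. I should expect a shift of 1 eV at most, so similar overlays don't imply decomposition.

I need the small rising-edge shoulder that Er(III) has and Er(II) loses. It will be easiest to see as a trough in d²μ/dE². I'll align the foils, normalize and put everything on one grid. Then I'll smooth just enough for the precursor's trough to recur from scan to scan, and lock that setting for all samples.

The trough should sit 2–3 eV below the precursor's white-line maximum, apart from the peak's own trough. Before trusting any absence, I must see it weakened in the mixture at similar noise. Otherwise I might simply have smoothed it away.

Then I'll examine the first and last Er(II) scans separately, since a growing trough would mean oxidation during the run. If neither has one, and the peak lies slightly below the precursor's, I'll write "predominantly divalent throughout". One mixture can't justify a percentage.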